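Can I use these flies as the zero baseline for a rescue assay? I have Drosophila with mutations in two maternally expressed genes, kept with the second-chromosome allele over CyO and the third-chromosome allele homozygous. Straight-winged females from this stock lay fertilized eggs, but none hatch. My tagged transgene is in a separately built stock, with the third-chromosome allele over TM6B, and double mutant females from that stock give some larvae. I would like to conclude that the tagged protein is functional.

You first need a control without the transgene from the TM6B route. At present, your groups differ in parental balancer as well as in the transgene. Selecting balancer-free females does not remove that difference in history, and neither does scoring more eggs.

In worms, certain double mutants give no living progeny when derived through one balancer and a modest fraction through another. The reason is unknown, the evidence is slim, and I cannot say that CyO behaves this way. You can check directly.

Outcross the mutations at least four times, then arrange a TM6B cross in which the transgene segregates. Collect first-generation double homozygous sisters with and without it, mate them to equivalent males, and compare hatched eggs divided by eggs laid.

If only transgenic females give larvae, rescue is supported. If both groups do, measure rescue as the increase over the nontransgenic sisters, and drop the claim of complete lethality. Report both stock histories, and test the survival by propagating a genotyped, balancer-free line and repeating with another allele.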